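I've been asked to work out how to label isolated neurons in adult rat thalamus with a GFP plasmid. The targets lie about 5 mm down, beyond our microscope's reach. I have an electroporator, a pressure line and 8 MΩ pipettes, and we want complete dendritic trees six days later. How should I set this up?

The tip stays outside the cell, so my instinct is to fill it with something extracellular. But I'll be opening the membrane right beside that fluid. Whatever sits against a leaky cell can get in, and a mixture suited to the outside may upset the ion gradients within.

Here my pipette filling would accompany the plasmid. In mouse cortex, saline and artificial cerebrospinal fluid give good contacts yet essentially no labelling, whereas potassium gluconate internal solution works. Sodium is a possible culprit, though that's untested, and tadpoles tolerate saline. For rats I have only a suspicion, but I could lose weeks blaming the depth.

I'll start with internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. I'll stop advancing at an 8–10% resistance rise, release pressure, and confirm spikes, evoking them in silent cells, before electroporating. Then I'll process two or three brains and match labelled cells to my logged sites before booking more rats.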